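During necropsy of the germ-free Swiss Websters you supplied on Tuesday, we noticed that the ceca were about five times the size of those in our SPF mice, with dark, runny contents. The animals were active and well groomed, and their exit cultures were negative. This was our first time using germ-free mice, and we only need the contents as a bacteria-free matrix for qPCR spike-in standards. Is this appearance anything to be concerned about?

No, that is normal for germ-free mice. Without bacteria to break them down, mucus and undigested carbohydrates accumulate and draw in water, so a cecum five times the usual size with dark, runny contents is expected. With healthy animals and negative cultures, you can go ahead and use the material.

For your standards, pool and homogenize the contents, aliquot by weight using wide-bore tips, and store at -80°C. Spike before extraction if you want to account for recovery, and normalize to dry weight if you are comparing with firmer SPF samples.

Include an unspiked matrix control and an extraction blank. Sterilized diet still carries DNA from dead bacteria, so a faint signal with universal 16S primers is common and simply sets your background.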